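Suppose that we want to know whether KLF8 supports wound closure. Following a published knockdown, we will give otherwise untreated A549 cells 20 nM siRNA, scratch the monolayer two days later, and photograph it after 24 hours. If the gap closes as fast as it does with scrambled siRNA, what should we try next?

The cells were chosen on precedent, and nothing in the plan measures how much target they contain. Removing something that is barely present usually changes nothing, and trying harder mainly adds side effects. Here, a higher dose might eventually slow closure by hitting other transcripts, and KLF8 would wrongly get the credit.

Despite the publication, untreated A549 cells typically carry less than half a part per million of KLF8 mRNA, so the next thing to reconsider is the line. Gather control samples from several unrelated RNA-seq studies of each candidate, and drop lines that stay below about one part per million. Test the rest beside your A549 stock by qPCR, taking a Ct in the mid-thirties, or about five or more cycles behind the housekeeping gene TBP, as a warning. Repeat the scratch assay only in cells that clearly express KLF8.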